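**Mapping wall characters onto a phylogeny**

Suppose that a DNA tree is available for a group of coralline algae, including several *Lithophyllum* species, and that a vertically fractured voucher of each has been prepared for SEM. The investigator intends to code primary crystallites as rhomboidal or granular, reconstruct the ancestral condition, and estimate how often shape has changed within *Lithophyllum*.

Code every *Lithophyllum* voucher from its hypothallus, using the basal layer or regrowth above an old conceptacle. Examine the outermost wall between filaments, face-on, in several cells. Rhomboids are regular there, whereas perithallial and most epithallial walls look irregular or granular. Mixing tissues can therefore add evolutionary changes that never occurred. If a voucher lacks hypothallus and shows only grains, code it as missing data. Support for this practice is limited and varies between laboratories, so compare tissues within a few sequenced vouchers, including any other genera, before reconstructing ancestors.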